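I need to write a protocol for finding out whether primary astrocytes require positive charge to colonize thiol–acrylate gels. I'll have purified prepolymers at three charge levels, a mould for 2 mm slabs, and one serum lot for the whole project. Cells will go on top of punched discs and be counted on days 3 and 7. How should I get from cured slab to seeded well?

Serum variability is the familiar worry in adhesion work, but a single lot disposes of it. The open issue is that I'm making a thick, permeable solid whose purity is assured only at the ingredient stage. Such solids can retain unincorporated material and release it slowly. If the property under study protects against that material, I'll confuse protection with a biological need.

High charge appears to offer this protection to glioblastoma cells: briefly rinsed neutral gels do badly, probably owing to leachables, but can catch up when purified. Astrocytes might truly need charge, yet rinsing alone would risk overstating it, and I couldn't tell which was happening.

I'll therefore dialyze cured discs of every formulation against excess water, starting with five days and daily changes, then disinfect for an hour in 70% ethanol. Rinse-only and ethanol-only discs will be cast later to share the seeding day. All get three sterile PBS washes and an hour in warm medium. As my slabs are thick, I'll also try longer dialysis until neutral counts plateau, checking that stiffness holds. I'll credit charge only with the advantage that remains after that.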